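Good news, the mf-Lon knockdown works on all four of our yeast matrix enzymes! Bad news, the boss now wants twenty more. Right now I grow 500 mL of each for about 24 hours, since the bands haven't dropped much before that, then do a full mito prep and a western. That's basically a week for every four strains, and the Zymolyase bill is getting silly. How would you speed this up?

Drop the mito preps and blot whole-cell extracts from small cultures. Most matrix enzymes are easily detected that way, with no Zymolyase.

The 24 hours can probably shrink too. In ade2 yeast, degradation by mitochondrial mf-Lon is induced by adenine depletion, so much of that wait is likely your cultures using up their adenine. After a shift to low adenine, about four hours may be enough, depending on the target.

1. Pilot with one working strain, assuming it is ade2. Wash log-phase cells into SC with 1% glucose and 0 to 2 mg/L adenine at about OD600 3, and sample at 0, 2, 4, 6 and 8 hours against your usual endpoint. If that disappoints, grow overnight with a quarter to half of your usual adenine.
2. Grow all twenty as 3 mL cultures in 24-well deep plates, each beside its no-protease control, and induce using the best condition. Include a proven strain on each plate.
3. Pellet about 2.5 OD units, leave in 0.1 M NaOH for five minutes, spin, and boil for three minutes in 50 µL of SDS sample buffer.
4. Load 5 to 10 µL and normalise to total protein stain.

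Once the strains exist, that is about three days for the set. Give new constructs a shared epitope just before the degron so that one antibody covers everything. For faint targets, use a crude mitochondrial pellet from 25 to 50 mL of bead-beaten cells, and save full preps for enzymes with a cytosolic or nuclear pool that masks the knockdown.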